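A fit can explain data only through the parameters it is allowed to move. In supercritical extraction of plants, weaker solvent can reduce the attainable yield, possibly by leaving compounds bound in the tissue. A model with a constant attainable yield can express this only as a slower rate, and so overvalues longer runs.

In free energy reconstruction, restricting noise to the measured sampling error leaves other discrepancies unaccounted for. The fitted curve grows rough in order to follow them. Rate and roughness each end up carrying an error made elsewhere.

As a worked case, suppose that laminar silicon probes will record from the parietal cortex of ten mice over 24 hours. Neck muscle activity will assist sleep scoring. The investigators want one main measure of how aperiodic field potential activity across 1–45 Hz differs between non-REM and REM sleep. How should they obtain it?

Wanting one measure encourages a model with few moving parts, each liable to absorb what was omitted. A log-log line locks the spectral knee at zero, as yield and noise were locked above, leaving slope to compensate. A state with a lower knee would then be credited with a higher exponent.

In human intracranial EEG, fitting the knee leaves the exponent almost identical across N2, N3 and REM, and the stages differ chiefly in knee frequency. Whether mouse probes show this must be tested. Fit log10 P = b − log10(k + f^χ) to each state, both with k = 0 and with k estimated. If estimating k lowers the Bayesian information criterion and gives knees within the band, use knee frequency, k^(1/χ), as the main measure, with both exponents reported alongside.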